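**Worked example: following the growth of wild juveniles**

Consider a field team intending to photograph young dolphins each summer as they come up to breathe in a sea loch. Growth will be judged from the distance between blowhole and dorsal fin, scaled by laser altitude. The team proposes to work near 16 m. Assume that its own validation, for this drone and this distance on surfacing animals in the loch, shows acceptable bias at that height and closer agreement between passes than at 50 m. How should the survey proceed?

Begin by asking which height gives the most repeatable values on animals behaving as they will in the survey. Image detail alone cannot settle this. When dolphins lie straight and still beneath a Micro Four Thirds camera with a 25 mm lens, for instance, total lengths are noisier from 16 m than from 40–50 m. Once the subject is a breathing animal measured from blowhole to fin, the ranking can go either way, depending on the set-up. A target of known size then serves to check bias, while scatter must be judged from repeat passes over recognisable individuals.

This team already has that information for the right aircraft, span and behaviour. Borrowing the height recommended for stationary animals would cost it precision, and possibly usable photographs as well.

Processing follows the normal course: correct lens distortion, account for any tilt of the laser, and multiply the span on the sensor by the ratio of height to focal length. The team should survey its juveniles near 16 m, as proposed.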